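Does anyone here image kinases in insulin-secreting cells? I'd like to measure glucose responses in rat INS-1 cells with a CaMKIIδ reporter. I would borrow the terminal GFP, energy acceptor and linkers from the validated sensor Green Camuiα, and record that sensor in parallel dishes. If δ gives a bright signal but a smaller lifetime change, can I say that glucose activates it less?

Best answer: Brightness only tells you that GFP has folded. CaMKII subunits regulate one another within a complex, and a borrowed layout doesn't guarantee that complex. In cleared HEK293 lysate, the α sensor is full size, but a substantial part of the β version is smaller. Your δ version is an open question, and similar behaviour would leave you comparing whole complexes with a mixture.

Make INS-1 extracts containing either your reporter or δ with a single GFP. Clear them and pass each over a Superose 6 sizing column, exciting at 475 nm and detecting at 507 nm. GFP-tagged α shows where whole complexes emerge.

Start your interpretation with a denaturing anti-GFP blot of each supernatant and pellet. If there are short bands, tackle cleavage and repeat. If protein mainly pellets, or both δ samples emerge late, alter the extraction and follow untagged δ by antibody. If only the uncut reporter is late, experiment with linkers and size it again.

When both pass, calibrate against mutants lacking calmodulin binding or the autophosphorylation site, and then compare glucose responses.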